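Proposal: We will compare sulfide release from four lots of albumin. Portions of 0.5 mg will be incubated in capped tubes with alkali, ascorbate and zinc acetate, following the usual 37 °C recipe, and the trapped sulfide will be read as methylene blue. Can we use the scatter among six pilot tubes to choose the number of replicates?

Review: Every tube contains an additive whose level is never varied. An abundant helper can hinder a process through weak side effects, and replication would then only refine a depressed value. Salty buffers can dim some antibody stains of plant walls in this way, probably by loosening binding.

That concern requires the additive to affect yield under the chosen conditions. In NaOH at 80 °C, concentrated ascorbate does sharply reduce the sulfide recovered from albumin, so heated digests should contain only alkali, SDS and zinc. Your incubation, however, is at 37 °C, where exchanging ascorbate for formic acid leaves the yield unchanged. Run the pilot as written, and set the replicate number from its scatter.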